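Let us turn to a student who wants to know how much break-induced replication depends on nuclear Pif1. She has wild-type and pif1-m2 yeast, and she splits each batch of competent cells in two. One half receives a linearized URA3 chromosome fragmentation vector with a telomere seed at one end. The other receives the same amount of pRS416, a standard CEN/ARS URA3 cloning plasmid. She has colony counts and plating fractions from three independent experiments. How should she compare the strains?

Divide the linear-vector colonies by the pRS416 colonies from the same batch, correcting each count for the fraction plated. Then compare the strains across the three experiments. When would that denominator let us down? A circle that retains a telomere seed can give no transformants in pif1-m2, even though it needs no repair. But look at her circle. It is pRS416, which has no telomeric sequence, and she used it for both strains. Her seed is only on the linear vector, so the ordinary calculation stands.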